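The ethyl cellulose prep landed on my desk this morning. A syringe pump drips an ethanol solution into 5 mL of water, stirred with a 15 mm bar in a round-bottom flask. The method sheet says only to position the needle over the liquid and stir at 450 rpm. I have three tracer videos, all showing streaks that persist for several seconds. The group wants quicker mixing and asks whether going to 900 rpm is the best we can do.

I should test needle height alongside speed before recommending 900 rpm. In a volume this small, a few centimetres of free fall can bring mixing time down to around a fifth to an eighth of the surface-fed value. Twice the speed brings it to around a third to a fifth. A raised needle at 450 might therefore rival a low one at 900, and a speed-only comparison would never reveal it.

Nor can I simply lift the needle and stir gently. The likely explanation is that a drop arriving at √(2gh) gets below the surface, where the flow still has to distribute it. With sluggish flow, I may gain nothing.

So my plan has nine conditions: 0, 2 and 3.5 cm, each at 225, 450 and 900 rpm. I'll set the distance from the liquid surface and lock the clamp.

For clear pictures, the flask goes in a square water tank with a light behind it. The test liquid will contain methyl red and thymol blue, acidified, and the single drop I add will carry the matching amount of base. Four takes per condition at 240 frames per second makes 36 clips.

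From every clip I'll crop the same region and plot the standard deviation of normalised green intensity against time. Its mean across the closing ten frames marks complete mixing, and I'll read off when the curve has made 95% of its approach to that level. If two settings differ by a second or two and my repeats spread more widely, I can't name a winner.

Next come actual particles at the best few settings, checked for size, polydispersity and yield, since faster mixing could leave me with less product. Pump rate and needle bore will stay the same throughout, which holds needle shear constant.

My expectations rest on thin evidence from one arrangement and a model liquid, so I'll also check the chosen setting under continuous dripping. The revised sheet will state centimetres as well as rpm.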